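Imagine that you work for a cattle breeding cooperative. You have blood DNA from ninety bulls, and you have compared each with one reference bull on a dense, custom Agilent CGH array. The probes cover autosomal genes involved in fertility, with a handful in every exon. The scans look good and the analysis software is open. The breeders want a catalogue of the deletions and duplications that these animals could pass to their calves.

You will be tempted to make the catalogue trustworthy by turning the ADM-2 threshold up to 8. But think about what it scores: roughly the absolute mean log2 ratio, times the root of the probe count, over the noise. Fifty probes sagging by 0.35 give a numerator of about 2.5. Three probes in a real deletion, at minus one, give only 1.7. The artifact wins! Turn up the threshold and you may lose half your real variants, for a list that is only a little cleaner.

Here is what you do. First look at the derivative log ratio spread. You want 0.2 or below, and at 0.3 or above you redo the array. Then call at 6, centralization on, GC correction on, Fuzzy Zero off. Take everything with two or more probes and an absolute mean beyond 0.3.

Now comes the part to remember. Three copies against two gives plus 0.58, and one against two gives minus one. A sagging baseline seldom gets near either. So insist that at least a third of the probes reach plus 0.5 for a duplication, or minus 0.8 for a deletion. If there are just three probes, insist on two.

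Next, use your eyes on every bull, even at targets where nothing was called. Judge each candidate against its neighbours and the general scatter, mark it likely, possible or unlikely, and get somebody else to review it. Confirm what you report by qPCR, remembering that handsome calls can fail, especially near centromeres. Hybridize some bulls twice, too, since a single run can miss between a fifth and half of the calls.

These numbers have had little testing, and that was in people. So tally the proven and disproven cattle calls each setting retains, using small variants, because big ones pass anything. Ease the probe cutoffs if real ratios look compressed. And leave these amplitude filters off for tumours or mosaics, where the truth itself is shallow.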